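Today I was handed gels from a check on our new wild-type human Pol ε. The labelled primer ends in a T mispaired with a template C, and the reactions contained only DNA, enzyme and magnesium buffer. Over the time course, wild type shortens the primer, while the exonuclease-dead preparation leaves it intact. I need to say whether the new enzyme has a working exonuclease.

Template C would worry me in an extension reaction lacking dGTP. There, at 200 µM dNTPs, wild type can insert A and continue about as often as exonuclease-dead enzyme, so I would use A, G or T with high dNTPs and excess DNA. Reports on that are mixed, and I would pilot it with both enzymes.

These tubes held no dNTPs, however, so read-through cannot occur and the gels show excision directly. I will plot 100 × shortened / (shortened + intact) against time for both preparations and report the exonuclease as active.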